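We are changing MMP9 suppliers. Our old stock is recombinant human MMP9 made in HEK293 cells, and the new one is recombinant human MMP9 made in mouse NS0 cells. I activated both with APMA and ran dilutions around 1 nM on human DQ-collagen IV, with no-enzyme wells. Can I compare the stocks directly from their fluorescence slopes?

Yes, you can. For each stock, calculate (initial slope − blank slope) / enzyme concentration, using dilutions where the corrected rate is proportional to enzyme, and take the ratio.

This substrate can mislead when the enzyme itself is mouse MMP9, which, on limited evidence, gives no detectable digestion at 1 nM despite being active. Both of your stocks are human MMP9, whichever cells produced them, and human MMP9 cleaves this reagent well. Keep your assay, and read a reproducible difference as a difference in the preparations' activity on it.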